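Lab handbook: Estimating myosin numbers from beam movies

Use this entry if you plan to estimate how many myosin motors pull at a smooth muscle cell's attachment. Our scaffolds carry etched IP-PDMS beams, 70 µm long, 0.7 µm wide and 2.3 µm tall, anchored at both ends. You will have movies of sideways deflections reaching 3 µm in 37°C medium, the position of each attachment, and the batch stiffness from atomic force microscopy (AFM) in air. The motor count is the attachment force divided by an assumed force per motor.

Most people would start by multiplying the deflection by the batch stiffness. That inflates the force, and so the motor count, about sixfold, since these beams measure about six times less stiff in liquid than in air. Calculating 192EI/L³ from the dry modulus errs the other way, falling roughly eightfold below the wet stiffness. The step that matters most is to calibrate in liquid.

1. Print spare beams at the substrate edge, where a probe can reach them. Etch them alongside the culture scaffolds so that they represent what the cells pull on.
2. Mount the substrate at 90° and immerse it. The probe will then push sideways, as the cells do.
3. Choose a tipless cantilever whose stiffness, k_c, is within threefold of the beam's, so that both bend measurably. About 0.005 N/m suits a wet beam near 0.002 N/m. Calibrate the cantilever in the liquid.
4. Slowly record force against piezo travel on rigid substrate and then at midspan, starting with a 1.2–2 nN setpoint and 3–8 µm of travel. The rigid curve lets you remove the cantilever's own bending.
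5. Divide the rigid slope by the beam slope to get S. Calculate k = k_c/[(S − 1)cos²θ], which accounts for the cantilever tilt θ.
6. Repeat in 37°C medium over the length of your experiment to match the culture conditions. Expect little change from warming or two days of soaking.
7. Extend the curves to 3–4 µm of beam deflection, because stretching may stiffen the beams at the deflections in our movies.
8. If the curve is straight, convert a midspan deflection δ with F = kδ. Otherwise, read force from the curve. A beam is harder to bend near its anchors, so for an attachment at a fraction ξ of the length, use F = kδ/[64ξ³(1 − ξ)³] in the straight range, measuring δ there.
9. Divide this force by the force per motor, and record the wet calibration beside the count.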